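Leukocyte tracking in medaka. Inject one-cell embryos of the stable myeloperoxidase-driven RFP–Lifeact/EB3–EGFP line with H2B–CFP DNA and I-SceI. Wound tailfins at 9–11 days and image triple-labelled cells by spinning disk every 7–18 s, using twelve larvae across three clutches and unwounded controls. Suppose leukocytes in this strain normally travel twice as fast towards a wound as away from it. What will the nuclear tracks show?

I'll go through what touches these cells besides the wound. Lifeact can alter actin turnover, EB3 can affect microtubule growth, and tagged H2B can disturb chromatin, but mainly at high expression. The first two are already carried by the stable line whose behaviour is specified. The new addition is mosaic H2B–CFP, a generally well-tolerated label. To erase a twofold difference, it would have to slow inbound cells selectively or nearly stop migration, and both seem unlikely. I-SceI and the injection injury are more than a week in the past.

Next come the imaging conditions. CFP excitation can stress cells, while anaesthetic and mounting can affect circulation or irritate the fin. With modest spinning-disk exposure and ordinary mounting, I expect small effects shared by both directions. Returning cells are often imaged later, so cumulative light damage could exaggerate their slowness, but steady speeds in time-matched unwounded larvae would argue against that.

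Finally, the nucleus shifts within a crawling cell, but only by a few micrometres, which matters little over a whole track. Frames every 7–18 s should follow it comfortably.

I expect the nuclear tracks to show movement towards the wound at roughly twice the speed of movement away, with no wound-directed bias in controls. I would compare speeds at a common sampling interval.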